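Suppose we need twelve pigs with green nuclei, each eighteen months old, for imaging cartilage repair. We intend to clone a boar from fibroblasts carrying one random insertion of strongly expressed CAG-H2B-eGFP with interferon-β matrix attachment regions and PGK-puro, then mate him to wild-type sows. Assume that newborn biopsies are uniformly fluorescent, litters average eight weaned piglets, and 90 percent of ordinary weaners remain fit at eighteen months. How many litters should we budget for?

A usable animal must be weaned, inherit the label, and stay healthy until the experiment. With L litters, n weaners per litter, a carrier fraction t, and a probability s that a weaned carrier is fit at eighteen months, the expected yield is

N = L × n × t × s, so L = N / (n × t × s).

One heterozygous locus gives t = 0.5. Borrowing the ordinary herd's s gives 12 / (8 × 0.5 × 0.9), or four litters after rounding up.

However, s belongs to carriers, and neither newborn fluorescence nor ordinary herd survival measures it. Pigs with this construct can develop lameness, tremor and ataxia at three to five months, severe enough for euthanasia. Excess fusion protein is one possible explanation. Whatever the mechanism, the disease is inherited with the construct. As s approaches zero, L grows without limit, and the boar himself may never breed. The design must therefore change before the calculation is useful.

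1. Target IRES-H2B-eGFP to the 3′ untranslated region of one ACTB allele with 1 kb homology arms. Retain the stop codon and native polyadenylation signal, and omit CAG, the attachment regions and PGK-puro.
2. Nucleofect 5 × 10^5 fetal fibroblasts with 500 ng each of Cas9/guide plasmid and circular donor lacking the guide target.
3. After 96 hours, sort fluorescent cells and plate 100 per 100 mm dish.
4. Verify both junctions and the wild-type allele by PCR, then perform nuclear transfer.
5. Observe founders into adulthood before production matings.

These heterozygotes are fertile and lack the disease through at least two years, which covers the endpoint. Their cultured cells are about half as bright, still sufficient for chromosome imaging. Using s = 0.9 now becomes a reasonable planning assumption, and four litters yield about fourteen usable pigs on average.

Budget four litters from a healthy adult knock-in boar, with a fifth in reserve for chance shortfalls.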